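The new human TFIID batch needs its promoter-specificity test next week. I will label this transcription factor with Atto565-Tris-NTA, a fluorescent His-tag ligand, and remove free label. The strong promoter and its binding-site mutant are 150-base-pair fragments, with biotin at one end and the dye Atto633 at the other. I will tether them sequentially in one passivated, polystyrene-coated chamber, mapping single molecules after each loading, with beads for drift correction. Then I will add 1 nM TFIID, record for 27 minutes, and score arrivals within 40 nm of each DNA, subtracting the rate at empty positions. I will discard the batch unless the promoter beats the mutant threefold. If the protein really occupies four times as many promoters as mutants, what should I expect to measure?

Sharing one chamber means both DNAs see the same TFIID concentration, and mapping after each loading tells us which is which. With drift correction, 40 nm is a reasonable radius for a tethered fragment about 50 nm long, and any missed events should affect both templates similarly. The Tris-NTA label can dissociate or bleach, but invisible protein likewise reduces both arrival counts in proportion.

The background subtraction is less reassuring. Empty positions report sticking to the coating, whereas every DNA position also carries Atto633. That dye is cationic and fairly hydrophobic, and TFIID is a very large complex with many surfaces that could bind it. A complex held at the dye would generally fall inside our radius and look like promoter binding. Because both templates carry the dye and empty positions do not, this contribution would survive subtraction. If the true signals are four and one, adding just half a unit to each brings the ratio down to three, and adding two units brings it to two. We cannot know the stickiness beforehand, but very little would use up our margin.

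We also have to ask whether arrivals measure occupancy. Occupancy depends on both how often TFIID lands and how long it stays. If binding is essentially permanent over 27 minutes and few templates fill, the two measures will roughly agree. If TFIID visits both fragments and simply leaves the mutant sooner, a fourfold occupancy difference could come with nearly equal arrival rates. This also pushes the ratio towards one.

We should therefore expect less than fourfold, with a serious risk of a value between one and three that would condemn a good batch. The direction is fairly secure, although the size is uncertain. Before applying the cutoff, we should make the dye removable, for example through a restriction site near that end, and cleave it off after mapping. We should also judge the batch by the fraction of time each template is occupied.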